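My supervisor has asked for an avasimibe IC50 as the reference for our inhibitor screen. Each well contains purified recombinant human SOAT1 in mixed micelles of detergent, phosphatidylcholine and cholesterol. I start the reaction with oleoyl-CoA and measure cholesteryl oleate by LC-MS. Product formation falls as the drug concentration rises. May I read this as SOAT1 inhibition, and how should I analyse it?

You may. Avasimibe's suppression of glucosylceramide synthase matters when a cellular phenotype could arise from either enzyme. Your wells contain only purified SOAT1, and you measure its product directly, so that ambiguity is absent.

Keep solvent constant and work within the linear period of the reaction. Subtract the no-enzyme blank, express each rate as a percentage of vehicle, and fit a four-parameter logistic curve against log concentration. Repeat independently, then report the IC50 with its confidence interval, the enzyme and substrate concentrations, and the micelle composition.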